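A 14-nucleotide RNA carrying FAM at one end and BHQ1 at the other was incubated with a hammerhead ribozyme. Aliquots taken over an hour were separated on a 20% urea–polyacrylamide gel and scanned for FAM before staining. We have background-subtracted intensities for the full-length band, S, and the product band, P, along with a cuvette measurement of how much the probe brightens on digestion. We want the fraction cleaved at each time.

Let n moles contain a cleaved fraction x, with in-gel molar brightness b when intact and fb when cut. Then S = nb(1 − x) and P = nfbx, so x = P/(P + fS).

Thus f must describe the gel. BHQ1 can lose most of its quenching during denaturing electrophoresis, leaving intact probe over half as bright as product. Chemical modification is the likely, unproven cause. A cuvette or FRET-distance factor can therefore inflate the denominator and greatly underestimate x. Run equimolar fully cleaved and intact standards, and use their intensity ratio, cleaved over intact, as f.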